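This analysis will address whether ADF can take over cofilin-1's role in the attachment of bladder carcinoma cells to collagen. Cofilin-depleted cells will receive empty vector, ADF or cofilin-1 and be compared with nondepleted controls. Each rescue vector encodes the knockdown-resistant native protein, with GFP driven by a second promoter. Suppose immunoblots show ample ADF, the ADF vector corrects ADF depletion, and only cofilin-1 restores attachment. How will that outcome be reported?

A failed swap is normally read as a paralog-specific function, which can mislead when the substitute is a fluorescent fusion, since a fusion can rescue its own knockdown yet miss a job the untagged protein performs. Here GFP is made separately, so the ADF under test is already untagged. Its expression and self-rescue would be confirmed, and cofilin-1 would show that the defect is reversible.

The usual reading therefore stands, with no further construct needed. We will report that ADF does not replace cofilin-1 in attachment in these cells at the level tested.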